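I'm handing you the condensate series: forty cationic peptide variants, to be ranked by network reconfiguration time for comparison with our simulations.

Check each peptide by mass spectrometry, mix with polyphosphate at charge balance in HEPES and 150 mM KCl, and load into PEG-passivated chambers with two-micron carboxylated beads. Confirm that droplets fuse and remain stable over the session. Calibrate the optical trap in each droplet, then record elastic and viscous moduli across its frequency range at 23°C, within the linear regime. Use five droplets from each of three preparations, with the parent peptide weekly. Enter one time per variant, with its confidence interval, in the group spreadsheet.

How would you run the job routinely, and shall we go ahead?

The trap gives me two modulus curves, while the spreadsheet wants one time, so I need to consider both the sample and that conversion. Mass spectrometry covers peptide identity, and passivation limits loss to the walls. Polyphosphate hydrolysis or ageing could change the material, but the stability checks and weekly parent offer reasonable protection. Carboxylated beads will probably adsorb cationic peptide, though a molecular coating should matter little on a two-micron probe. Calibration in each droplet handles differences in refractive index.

Which feature of the curves actually belongs to network reconfiguration? The usual shortcut, the inverse angular frequency where the moduli cross, is exact for one Maxwell mode. A peptide–polyphosphate condensate plausibly has at least two, because chains can flex faster than they change partners. At the slow mode's characteristic frequency, its own elastic and viscous contributions are equal, but the fast mode adds almost pure viscosity. The total curves therefore cross at a higher frequency, giving too short a time. If the modes are well separated and the fast one's viscosity exceeds roughly a quarter of the slow one's, that time lies nearer the fast relaxation.

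I cannot tell how many variants will behave this way, but changing the sequence can change that ratio, so the error need not be a common factor and could reorder the series. Fifteen droplets would simply reproduce the bias with a narrow interval.

I would go ahead, routinely fitting both moduli jointly to two Maxwell modes and entering the slower time with a bootstrap confidence interval. One mode will do where residuals and an information criterion support it. I would also confirm that the slow time's inverse lies within the measured angular frequencies, and otherwise mark that variant as unresolved.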